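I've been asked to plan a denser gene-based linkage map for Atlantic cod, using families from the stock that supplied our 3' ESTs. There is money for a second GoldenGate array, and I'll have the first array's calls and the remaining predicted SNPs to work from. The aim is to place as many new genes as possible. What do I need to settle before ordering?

Contigs whose first SNP was monomorphic give a marker from only about a third of follow-up assays, while failed and untried contigs give one from about half. That is known from one cod array, and the cause is unsettled. Since I can only map genes with variable markers, this affects my map directly: each marker costs three slots or two. Dropping every unsuccessful contig would also lose good candidates. I'll fill the array with well-supported SNPs from untried and failed contigs, changing the SNP on the failed ones, and add monomorphic contigs last.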